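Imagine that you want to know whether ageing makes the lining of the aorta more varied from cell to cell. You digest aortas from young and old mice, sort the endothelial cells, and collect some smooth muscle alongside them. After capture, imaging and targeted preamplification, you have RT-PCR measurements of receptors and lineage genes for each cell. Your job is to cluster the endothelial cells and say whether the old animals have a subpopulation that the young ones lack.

A rushed clustering would describe the wrong cells. Throw out everything with detectable Myh11 and you may lose the whole endothelium, because these cells can all carry traces that preamplification brings into view. Keep everything, and stray muscle cells may become your new subpopulation. So ask how strong the Myh11 is compared with real muscle.

Begin with sound measurements. Use intron-spanning assays so that genomic DNA cannot pose as expression. Require one cell in the image and signal from both Gapdh and Hprt. Convert each Ct to 2^(LoD − Ct), where the detection limit, LoD, is usually 24, and score nondetections as zero.

Now for the part that decides your result. Put the Myh11 Cts of candidates and muscle on one axis, for each age. Do nearly all the candidates come up late? Then draw your first line halfway between the two medians, but only if there is open space there. Remember that a higher Ct means less RNA. You keep Cdh5-positive cells beyond the line, along with those lacking Myh11. Call overlapping cells ambiguous, and treat those at muscle strength as likely contaminants or doublets.

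Then get a second opinion from both lineages. Your cells should generally express endothelial Gpr116 and Eltd1, and show little of the muscle genes Lgr6 and Mrgprf. Plenty of all four suggests a doublet. For a marker without broad background, such as Ptprc, detection is still enough to exclude.

Count what each rule costs each age group, and look into any that removes a majority. Cluster, slide the line one or two cycles, and cluster again. Be suspicious of receptors that rise with residual Myh11. If any mice have atherosclerosis, revisit the thresholds, since markers of both lineages fall.

I should add that the aortic evidence is modest, and we do not know whether the cells make this RNA or pick it up. Loosen the filter only when your own plot supports it, and never call a cluster transitional on weak Myh11 alone.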